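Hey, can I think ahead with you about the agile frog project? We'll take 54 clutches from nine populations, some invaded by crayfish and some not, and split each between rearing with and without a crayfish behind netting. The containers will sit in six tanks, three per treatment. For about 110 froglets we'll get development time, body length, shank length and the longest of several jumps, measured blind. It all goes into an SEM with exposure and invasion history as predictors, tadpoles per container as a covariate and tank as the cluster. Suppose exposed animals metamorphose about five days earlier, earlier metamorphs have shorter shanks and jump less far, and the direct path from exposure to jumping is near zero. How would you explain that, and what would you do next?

The first thing I notice is that exposure is applied to tanks, so the five-day difference rests on three against three. Clustering by tank is right in principle, but cluster-robust errors from only six clusters tend to be too small. That affects your confidence in the estimate without pushing it in either direction. For chance to explain it, tanks would need to differ by days on their own, which plotting the six means will help you judge. The links among development time, shanks and jumping can be estimated within tanks, where you have much more information.

I'd explain the pattern as a carry-over cost of faster development. Tadpoles sensing crayfish leave the water sooner, emerge with shorter legs, and jump less far because they push off over a shorter distance. The near-zero direct path fits that: exposure reduces jumping through timing and morphology, with no sign of an additional effect, provided its interval is reasonably tight.

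Next, I'd fit the paths as mixed models with tank, population and clutch effects and a small-sample correction, then estimate the indirect effect and its interval. Including body length will tell you whether the froglets are smaller overall or short-legged for their size, and an exposure-by-invasion term will test whether invaded populations respond differently. Then I'd follow froglets for a few months to see whether their legs catch up and whether shorter jumps cost them food or survival.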